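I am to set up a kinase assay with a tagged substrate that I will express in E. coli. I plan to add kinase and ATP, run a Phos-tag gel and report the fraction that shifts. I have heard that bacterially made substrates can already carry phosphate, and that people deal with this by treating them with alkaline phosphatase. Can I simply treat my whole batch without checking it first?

The effect is real. A His-tagged fragment of the plant channel KAT1 has no kinase domain, yet comes out of E. coli with a slow band that is at least partly due to phosphate. Alkaline phosphatase increases its unphosphorylated form, and plant extracts can still phosphorylate it afterwards. My protein need not behave like that one, though, and one gel is cheaper than a needless cleanup.

I will incubate aliquots with and without phosphatase and compare them on a Phos-tag gel, using an ordinary gel to check loading. A single band that stays put means I can use the protein as purified.

A slow band that gives way to the fast form means existing phosphate, which I would otherwise credit to my kinase. In that case I will treat the batch for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, then remove the phosphatase so it cannot oppose the kinase. Some phosphate could outlast that incubation.

So my answer is no. I will check first, treat if needed, and include time-zero and no-kinase lanes either way.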